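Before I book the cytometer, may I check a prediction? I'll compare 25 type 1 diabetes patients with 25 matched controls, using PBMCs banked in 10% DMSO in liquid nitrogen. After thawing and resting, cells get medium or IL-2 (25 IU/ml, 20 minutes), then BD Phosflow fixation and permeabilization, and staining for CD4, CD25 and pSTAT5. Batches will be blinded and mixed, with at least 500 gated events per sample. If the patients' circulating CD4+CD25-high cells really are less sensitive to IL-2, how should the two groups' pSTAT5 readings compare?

If this experiment misled despite clean controls, the likeliest unseen step would be banking, since medium-only tubes and mixed batches cannot reveal what freezing changed. Thawing can kill some CD25-high cells and blunt responses. However, both groups undergo the same treatment, and rested, cryopreserved T cells generally retain strong IL-2 signalling. Erasing the difference would require nearly abolishing the response or selectively losing the patients' poor responders. The first would be obvious in the controls, and nothing here suggests the second. Comparable viability and CD25-high recovery would provide further reassurance.

Another possibility is that the dose conceals reduced sensitivity. At roughly 100 pM, 25 IU/ml occupies much of the high-affinity receptor, so a slight shift could be compressed. It remains a modest dose, however, and the CD25-high gate contains cells with a range of response thresholds, so narrowing is more likely than complete masking.

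Patients should therefore show lower IL-2-induced pSTAT5 in the CD4+CD25-high gate, seen as a smaller positive fraction, a smaller rise in median fluorescence over medium, or both. Unstimulated readings should be low in both groups. The likely result is a shift in group averages with overlap between individuals, and the plan is suitable for testing it.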